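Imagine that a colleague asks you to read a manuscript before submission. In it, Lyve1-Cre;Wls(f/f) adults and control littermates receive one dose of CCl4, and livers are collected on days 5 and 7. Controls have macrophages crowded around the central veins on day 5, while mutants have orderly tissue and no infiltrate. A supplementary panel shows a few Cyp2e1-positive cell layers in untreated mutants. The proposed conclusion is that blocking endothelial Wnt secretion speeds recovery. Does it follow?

It does not, because the manuscript never establishes that the mutants were injured. Mice of this genotype lack endothelial Wls before dosing and are protected from detectable damage after a single CCl4 injection. Their ALT/AST is normal on day 2, so tidy tissue on day 5 is no evidence of faster healing. The supplementary panel cannot fill the gap, since protection occurs despite those Cyp2e1-positive layers.

My review would request ALT/AST on days 1 and 2 and necrosis measurements on day 2 in both genotypes. For any claim about recovery, it would also request a new cohort. Give CCl4 to Cdh5-CreERT2;Wls(f/f) mice and Cre-only littermates that have never had tamoxifen, then induce deletion with three consecutive daily intraperitoneal doses of 250 mg/kg. Confirm comparable early injury before interpreting later sections. Include vehicle groups of both genotypes, as deletion disturbs zonation even without damage.

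The authors should present the Lyve1-Cre work as an experiment on susceptibility, and base their recovery claim on mice injured before deletion.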